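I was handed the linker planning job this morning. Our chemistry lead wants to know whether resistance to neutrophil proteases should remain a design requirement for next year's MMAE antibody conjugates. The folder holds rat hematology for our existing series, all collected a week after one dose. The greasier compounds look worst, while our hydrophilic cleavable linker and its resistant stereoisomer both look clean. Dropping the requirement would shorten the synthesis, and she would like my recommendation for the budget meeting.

I will recommend keeping the requirement until we have taken the stereoisomer pair through four weekly doses and compared them on days 22 to 29. Everything in this folder measures acute injury, which seems mostly to follow hydrophobicity. Any penalty for cleavage probably builds slowly, so I could be discarding a useful feature on a test that barely sees it.

First I need a fair pair, with the same nontargeting antibody, about four drugs apiece, and comparable hydrophobicity and antibody exposure. I'll have fluorescently labeled samples held in plasma for 96 hours at 37 °C, then compare high-molecular-weight material by size exclusion to check nonspecific binding.

Next I'll book six rats each for vehicle and the two conjugates. Three might expose a big effect, but a year's chemistry deserves more margin. They will get 10 mg/kg intravenously on days 1, 8, 15 and 22. If I'm pressed on cost, interim necropsies go and the doses stay.

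I want neutrophils and reticulocytes ahead of the day 8 and day 22 injections, plus a final set on day 29. Day 5 is optional, for a passing dip. At the day 29 necropsy, pathology should score myeloid and erythroid cellularity in femur and sternum. I'll request free MMAE too, and won't mistake a higher level in the cleavable arm for failed matching.

What would change my plan? An uneventful first week would not. A wide early gap would send me back to binding and clearance, and badly depleted marrow in both arms would mean repeating at a lower dose.

If the cleavable arm falls behind late and the slides agree, the requirement stays. If they remain together, I have better grounds for relaxing it. I should tell her that the fast-versus-slow explanation has little data behind it, and that our own time course is the check. It won't tell us which protease acts or where, or settle anything for other payloads or target-mediated effects.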